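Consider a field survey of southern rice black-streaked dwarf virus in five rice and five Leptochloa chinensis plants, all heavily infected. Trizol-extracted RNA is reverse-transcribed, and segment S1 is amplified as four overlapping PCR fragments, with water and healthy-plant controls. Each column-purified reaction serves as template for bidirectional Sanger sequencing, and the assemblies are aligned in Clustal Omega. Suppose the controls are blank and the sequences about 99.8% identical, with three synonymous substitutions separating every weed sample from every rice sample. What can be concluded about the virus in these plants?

The blank controls argue against reagent contamination or amplification of plant sequences. S1 is about 4.5 kb long, so 99.8% identity amounts to roughly nine differences between a pair of sequences, which is ordinary variation within one virus population.

With so few differences, it is natural to ask whether the three that separate the hosts could be copying errors. Here the whole purified PCR product is sequenced, so each Sanger peak reports the majority base among a vast number of molecules. Heavily infected plants supply many starting templates, and an error made during reverse transcription or PCR is inherited by the descendants of only one of them. Even with just a thousand templates, a first-cycle error would make up less than about 0.1% of the product, far below the roughly 15–20% needed to show as a clear second peak. Errors would matter more if single clones had been sequenced. To create this pattern, they would also have to dominate at the same three positions in five separate samples from one host and in none from the other. Copying error cannot reasonably explain that, so the substitutions are real.

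Because they are synonymous, they do not alter the RNA-dependent RNA polymerase that S1 encodes. They distinguish the two sets of samples, though shared ancestry could produce that pattern without any adaptation to the host.

The rice and the L. chinensis plants therefore carry very closely related variants of the same virus, as judged by S1, with three genuine silent differences consistently distinguishing the weed isolates from the rice isolates in this sample.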